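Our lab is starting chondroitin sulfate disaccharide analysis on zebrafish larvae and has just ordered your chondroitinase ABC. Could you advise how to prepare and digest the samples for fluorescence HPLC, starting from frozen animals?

I'd digest the larvae with protease, purify the glycosaminoglycans on DEAE, then use chondroitinase ABC and label with 2-aminobenzamide (2-AB). Start with 30 to 50 staged larvae per replicate, counted for normalisation.

- Freeze-dry and homogenise the larvae, wash with cold acetone to remove yolk lipid, and dry.
- Digest overnight at 55 °C in 0.5 mL of 50 mM Tris, pH 8, with 1 mM CaCl2, 0.1% Triton X-100 and 1 mg/mL pronase. Boil for ten minutes so the protease cannot destroy later enzymes.
- Cool, add MgCl2 to 2 mM and 25 U Benzonase, and incubate for two hours at 37 °C, since nucleic acids copurify and interfere. Heat-inactivate and spin.
- Load onto about 0.2 mL DEAE resin, wash with buffered 0.1 to 0.15 M NaCl and elute with 1.5 M. Harsher washes can lose poorly sulfated chains. Desalt thoroughly on a 3 kDa filter and dry.
- Digest in 40 µL of 50 mM ammonium acetate, pH 8, with 10 to 20 mU chondroitinase ABC at 37 °C, for four hours or overnight in capped tubes. Check the datasheet's unit definition and storage instructions, as these amounts assume one unit releases 1 µmol per minute.
- Dry, add 5 to 10 µL of 0.35 M 2-AB and 1 M sodium cyanoborohydride in 70:30 DMSO/acetic acid, and heat for two hours at 65 °C in a fume hood. Remove excess label by HILIC cleanup.
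- Separate on an amine-bonded silica column with a 16 to 530 mM NaH2PO4 gradient over an hour, using 330 nm excitation and 420 nm emission.

Include labelled disaccharide standards, a no-enzyme blank and purchased CS carried through the whole preparation to check recovery. The enzyme also slowly digests hyaluronan, whose product can overlap unsulfated chondroitin disaccharide, so run that standard too.

If you have a post-column reactor, ion-pair HPLC with 2-cyanoacetamide detection avoids manual labelling. AMAC labelling is better if you prefer C18 or plan on LC-MS.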